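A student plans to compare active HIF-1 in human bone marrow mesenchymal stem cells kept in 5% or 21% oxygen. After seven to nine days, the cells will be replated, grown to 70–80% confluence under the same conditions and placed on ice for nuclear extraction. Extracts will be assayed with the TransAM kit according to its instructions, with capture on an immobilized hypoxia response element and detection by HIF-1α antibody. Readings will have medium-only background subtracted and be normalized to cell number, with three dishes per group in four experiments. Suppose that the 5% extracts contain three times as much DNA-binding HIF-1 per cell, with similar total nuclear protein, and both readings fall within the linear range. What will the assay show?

I start with what produces the colour: peroxidase retained through an antibody to HIF-1α, which in turn is held on the immobilized response element. Could other nuclear proteins stick to the probe or plastic and imitate that? Some will stick, but they must also be recognized by the antibodies, and the kit's binding buffer and washes suppress such interactions. Without any HIF-1, I would expect a low signal, similar in both groups because their nuclear protein is similar.

A medium-only blank won't remove that small extract-dependent background. If it were a fifth of the specific 21% signal, as a rough illustration, the ratio would become 3.2 divided by 1.2, or about 2.7. It would have to rival the specific signal just to bring the ratio down to two, and I see no reason to expect that. Competition with free wild-type and mutant oligonucleotides could confirm this.

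I also think about HIF-1α degrading within minutes of reoxygenation, but the threefold difference is stated for the extracts themselves, so harvesting losses are already counted.

I expect the 5% samples to give about three times the signal per cell of the 21% samples, perhaps slightly less, correctly showing more DNA-binding HIF-1.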